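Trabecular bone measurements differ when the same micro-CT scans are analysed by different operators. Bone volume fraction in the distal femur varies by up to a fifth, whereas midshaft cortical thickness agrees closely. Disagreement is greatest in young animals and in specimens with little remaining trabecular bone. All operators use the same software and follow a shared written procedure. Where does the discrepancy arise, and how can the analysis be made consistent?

The discrepancy most likely arises in selecting the region of interest. Bone volume falls steeply with distance from the growth plate, whose undulating shape invites different starting slices. Young animals also have indistinct endocortical borders, and in depleted specimens a sliver of included cortex dominates the result.

To confirm this, have everyone analyse one identical saved region. Any remaining disagreement points to thresholding or filtering, which should be fixed across the study.

Define the growth plate landmark with reference images, align the bones, and scale the offset and region length to femur length. Automate the contouring, staying a few voxels inside the cortex.

Then retest ten blinded scans, including difficult ones, aiming for agreement within about 5%. Failing that, use one blinded operator per study.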